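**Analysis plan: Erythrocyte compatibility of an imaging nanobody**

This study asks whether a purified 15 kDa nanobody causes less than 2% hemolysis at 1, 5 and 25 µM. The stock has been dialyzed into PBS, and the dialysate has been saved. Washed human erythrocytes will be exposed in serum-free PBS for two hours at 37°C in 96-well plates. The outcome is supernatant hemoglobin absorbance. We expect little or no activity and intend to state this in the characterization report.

**Reference condition.** Zero hemolysis will be defined by bovine serum albumin (BSA) dissolved in the saved dialysate. Washed erythrocytes can lyse appreciably without protein, and the nanobody may suppress that background while causing some lysis of its own. Subtracting dialysate alone could cancel out an effect large enough to breach our limit.

**Layout.** Each dose will have an equimolar BSA control. Because BSA is more than four times heavier, we will also include mass-matched controls and report both comparisons. Nanobody, BSA, dialysate-only and detergent-lysed wells will share a plate and cell suspension.

**Measurement.** We will pellet cells and read supernatants at time zero and two hours, so that background arising during incubation is visible.

**Calculation.** With A denoting absorbance, the result at each dose will be:

Hemolysis (%) = 100 × (A_nanobody − A_BSA) / (A_detergent − A_BSA)

Dialysate readings will be tabulated separately.

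**Decision rules.**

1. The 2% limit will apply to the BSA-referenced values. Dialysate reading above BSA will confirm that it is an unsuitable zero, and nanobody reading below dialysate will suggest protection.
2. A plate lacking usable BSA wells will be repeated. Agreement with dialysate establishes only that lysis did not exceed that background.
3. If BSA readings climb well above time zero, we will titrate BSA, obtain fresher cells or shorten exposure.
4. A small excess over BSA will count as activity only if it grows with dose and persists against a second inert protein. The nanobody could merely be a poorer stabilizer.
5. If carrier BSA is introduced throughout, we will also test without it, because albumin can bind and inhibit some lytic agents.

**Uncertainty.** This baseline rests on practical observation and known albumin effects, with no established optimal concentration or typical error. We will therefore report our own dialysate-to-BSA gap as a fraction of full lysis.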